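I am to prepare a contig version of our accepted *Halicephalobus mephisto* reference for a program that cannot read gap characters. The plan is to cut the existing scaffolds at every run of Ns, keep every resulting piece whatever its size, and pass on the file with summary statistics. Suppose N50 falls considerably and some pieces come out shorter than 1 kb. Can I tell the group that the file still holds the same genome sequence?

A falling N50 in this species makes me think for a moment. When Platanus or SOAPdenovo2 builds a shattered assembly from its Illumina reads, the content changes along with the contiguity. The total swells by about half, mostly through fragments below 1 kb, and some real sequence disappears. For a fresh assembly I would therefore compare lengths at 200 bp and 1 kb cutoffs, set read-mapped heterozygosity against GenomeScope's estimate, and rebuild if the length plunged and the heterozygosity was low.

But no assembler runs in this job. I am cutting finished sequences and keeping all the pieces, so there is no stage at which a called base can be added or lost. N50 falls simply because the joins are gone. This really is the same sequence in smaller pieces, and ordinary bookkeeping is enough.

1. I will record the scaffold count, total length, number of Ns and N50 of the starting file.
2. I will split at each run of Ns, with any default minimum length in the tool switched off.
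3. I will name each piece by its parent scaffold and coordinates, and write an AGP file so that the scaffolds can be restored.
4. I will confirm that the new total equals the old total minus the Ns removed, and that the counts of A, C, G and T are unchanged. A mismatch would point to a mistake in my script.
5. I will report the new figure as contig N50 beside the original scaffold N50, so that nobody mistakes it for a deterioration.

The short pieces stay, since they are as much a part of the reference as they were before the cut. Neither read mapping nor reassembly is needed to answer this question. I will split the file and tell the group that its sequence content is unchanged.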